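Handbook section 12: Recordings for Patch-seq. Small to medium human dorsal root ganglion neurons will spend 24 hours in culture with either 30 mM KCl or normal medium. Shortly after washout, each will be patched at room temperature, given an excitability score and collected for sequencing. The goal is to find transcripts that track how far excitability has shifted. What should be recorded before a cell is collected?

1. Give every neuron both 1 s current ramps and 1 s steps from −60 mV, increasing by 100 pA up to 10 nA. Record the smallest of each that evokes a spike (rheobase). KCl raises ramp rheobase in these neurons while step rheobase mostly shows no clear shift, so a step threshold score could leave the adaptation out of your gene analysis.
2. Count spikes at one, two, three and four times step rheobase. Treated human cells fall behind controls at the fourfold step. Save the absolute currents, since they differ between cells.
3. Collect cells that fail on ramps but spike to steps. Discarding them would remove the least ramp-excitable neurons from the library. Report their fraction, though it does not clearly distinguish the human groups by itself.
4. Score those failures as 10 nA, then repeat the analysis with responders alone. The size of the rise depends on that ceiling, and you should expect a borderline difference without the failures.

Collect each cell only once its ramp result and spike counts are saved, and relate expression to both.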